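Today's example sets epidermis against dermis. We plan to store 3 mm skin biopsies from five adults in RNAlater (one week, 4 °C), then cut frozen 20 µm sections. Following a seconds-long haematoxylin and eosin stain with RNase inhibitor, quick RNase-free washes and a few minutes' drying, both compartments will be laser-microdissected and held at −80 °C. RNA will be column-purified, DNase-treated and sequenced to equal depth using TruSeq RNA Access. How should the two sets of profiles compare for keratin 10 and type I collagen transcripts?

I start with where these transcripts are made. Keratin 10 is abundant in suprabasal keratinocytes, while COL1A1 and COL1A2 come mainly from dermal fibroblasts.

Could the handling leave RNA too short to make libraries? I expect some fragmentation, but a week in cold RNAlater is within normal use, the aqueous staining is brief and protected, and the laser damages mainly the cut edge. RNA Access captures coding sequences by hybridisation and is designed for degraded samples, so it needs no intact poly(A) tail. Most fragments would have to fall below roughly 100 to 200 bases to threaten it, which seems unlikely here.

I also wonder about the dermis, which has few cells and may include follicles or a sliver of epidermis. Low yield would reduce library complexity, and stray keratinocytes would add some keratin 10. However, these are very abundant transcripts, and erasing the contrast would take gross mixing of two compartments that are easy to distinguish after staining.

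I therefore expect keratin 10 to be much higher in epidermis, and COL1A1 and COL1A2 much higher in dermis, in all five adults. As a rough estimate, each difference should be tenfold or more, with low but nonzero counts in the opposite compartment.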